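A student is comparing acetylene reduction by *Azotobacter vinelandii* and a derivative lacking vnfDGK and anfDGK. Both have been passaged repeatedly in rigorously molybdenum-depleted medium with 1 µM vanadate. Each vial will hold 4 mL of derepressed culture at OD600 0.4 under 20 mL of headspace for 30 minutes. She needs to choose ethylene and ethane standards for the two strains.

**What range should the mutant's standards cover?**

They should cover the parent's range, because the mutant can make just as much ethylene. Headspace ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL. A planning rate of roughly 2 nmol/min/mL at OD600 1 gives 120 ppm. Ethane should be around 0.6% of that in either strain, or 0.7 ppm. She should bracket both values and refine them with a pilot.

**Why would predicting almost nothing be a mistake?**

Although the remaining nitrogenase normally needs molybdenum, the mutant accumulates abundant NifDK. It also keeps the genes for making the vanadium cofactor, FeV-co, which NifDK plausibly accepts. Assuming an inactive enzyme can put her estimate ten to a hundred times too low.

**Would ethane show that an alternative nitrogenase protein was present?**

No, because NifDK carrying FeV-co could produce it too. She should verify the deletions by PCR and immunoblot for NifDK, VnfK and VnfG. Evidence for cofactor insertion is indirect, and testing it requires a vanadium-free culture and analysis of purified NifDK.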